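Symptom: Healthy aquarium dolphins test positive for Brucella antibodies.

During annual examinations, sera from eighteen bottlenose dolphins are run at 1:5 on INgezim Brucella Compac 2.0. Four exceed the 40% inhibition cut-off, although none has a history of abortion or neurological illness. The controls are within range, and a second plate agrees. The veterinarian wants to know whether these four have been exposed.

The usual response is to trust a repeatable result with valid controls, but neither shows that a livestock dilution suits dolphins. The assay scores anything that hinders its antibody as inhibition, and concentrated dolphin serum probably causes some unrelated blocking. At 1:5, something like a quarter of unexposed animals can appear positive. Moving to 1:10 only reduces the problem.

To fix it, repeat all eighteen samples at 1:20, putting 5 µL serum and 95 µL diluent in each well. Leave the cut-off at 40%. Avoid going straight to 1:40, where real infections can slip through.

The evidence for 1:20 is still slim. Verify it by testing all four dilutions in duplicate with culture-confirmed sera and dozens of negatives from other managed dolphins with no wild contact, no suggestive history and earlier negative serology. Keep the dilution that catches the most infections without flagging any negative.

Treat reactions that persist as evidence of exposure, even if Rose Bengal is negative. Establishing infection requires culture and PCR.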